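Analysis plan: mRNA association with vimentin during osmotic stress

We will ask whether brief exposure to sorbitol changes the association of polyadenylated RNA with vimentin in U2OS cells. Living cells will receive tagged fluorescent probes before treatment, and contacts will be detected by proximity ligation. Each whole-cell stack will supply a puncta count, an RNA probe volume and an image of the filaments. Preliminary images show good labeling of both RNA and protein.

Fix in cold methanol for 10 minutes, followed by acetone for 2 minutes. Because hybridization precedes fixation, the preparation can be chosen for vimentin. Paraformaldehyde, even in cytoskeletal buffer, can yield fewer puncta with no evident gain in probe retention. The endpoint will be puncta divided by probe volume. As support for this choice is limited, we will first compare both fixatives on that endpoint, using about 30 cells each and repeating the run. Acceptance requires retained RNA, intact filaments and negligible signal with untagged probes or depolymerized vimentin. Good immunofluorescence alone will not qualify a fixative.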